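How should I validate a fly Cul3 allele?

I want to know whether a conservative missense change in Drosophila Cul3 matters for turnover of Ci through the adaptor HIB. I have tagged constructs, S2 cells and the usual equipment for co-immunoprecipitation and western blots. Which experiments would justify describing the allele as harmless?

Most people would start by checking HIB binding, Rbx1 binding and neddylation. A clear loss would answer you, but normal results leave degradation untested. Human CUL3 E358Q passes the equivalent checks in cultured cells while failing to lower EWS–FLI1, and its adaptor SPOP binds less of that substrate. Whether your fly allele does likewise is unknown, so follow Ci itself.

Transfect empty vector and several matched, nonsaturating doses of each Cul3, with no proteasome inhibitor, and blot for full-length Ci. Tune the assay until wild type clearly reduces it. Also compare HIB–Ci binding with equal Ci going in, since leftover Ci can disguise a weak interaction. Trust the Ci level more, because it registers trouble with either recruitment or ubiquitin transfer.

If you have cells carrying the allele, separate, verified RNAi against Cul3 and HIB adds support. Ci rising only in wild-type controls would suggest a compromised pathway.

Describe the allele as functional for Ci in your assay if it tracks wild type at every dose. If it repeatedly leaves more Ci, drop "harmless" and measure Ci half-life.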